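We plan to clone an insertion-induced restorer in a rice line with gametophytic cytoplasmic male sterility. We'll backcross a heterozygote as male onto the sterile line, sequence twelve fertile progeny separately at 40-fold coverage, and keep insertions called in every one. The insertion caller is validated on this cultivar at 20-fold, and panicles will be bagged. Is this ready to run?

Best answer: Most people would worry about missed calls, but you have twice the depth at which your caller is validated.

My concern is "every one". It lets a single observation dismiss a candidate, and any rule that tight will reject true cases that don't behave typically. Fly geneticists who keep only transposon excisions with an obvious deletion can discard real mutants, whose defect is possibly a tiny regulatory change elsewhere.

Your equivalent is a causal insertion missing from one fertile plant. Because only restored pollen functions, your cross would enrich any newly arisen restorer. The plant inheriting it would veto the right gene, leaving you with linked bystanders or nothing.

This does happen in S-type male-sterile maize, where loss of function at many loci restores pollen and fertile descendants can truly lack the restorer being cloned. For your rice it is only a suspicion, since I don't know how readily new restorers arise there.

Run the sequencing, but keep insertions present in at least ten of twelve, adjusting that allowance as you learn your exception rate. Confirm absences by PCR. Then map the restorer in each noncarrier and in a carrier sibling, using crosses to a nonrestoring line with distinguishable markers. Restoration that maps to your candidate in the carrier but elsewhere in the noncarrier would indicate another restorer, and that plant should not count against the candidate.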